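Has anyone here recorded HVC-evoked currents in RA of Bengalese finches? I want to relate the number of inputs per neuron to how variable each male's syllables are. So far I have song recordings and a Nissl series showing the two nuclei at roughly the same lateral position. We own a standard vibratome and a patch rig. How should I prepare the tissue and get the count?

Most people would lay the hemisphere flat and cut parasagittally to catch both nuclei. However, axons can leave the plane that their endpoints share, and those you sever vanish from the count.

In zebra finches, an oblique cut appears to preserve more inputs. Each hemisphere is glued by its medial face to a ramp of about 26°, dorsal edge downhill, and sliced at 300 µm. That angle is only informally supported and is specific to zebra finches, so you must establish your own.

Let the maximal evoked current decide. In spare birds, cut one half flat and the other inclined, varying the angle between birds. Stimulate the tract roughly 1 mm dorsal to RA, holding cells at −70 mV with fast inhibition blocked. A response is maximal when tripled intensity cannot enlarge it. Get single-fiber amplitudes from successful trials where 25–75% fail.

Adopt the plane with the largest maxima and unchanged single-fiber amplitudes for every male. Maximal current divided by the age-matched mean single-fiber amplitude then gives a minimum input count, assuming linear summation.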